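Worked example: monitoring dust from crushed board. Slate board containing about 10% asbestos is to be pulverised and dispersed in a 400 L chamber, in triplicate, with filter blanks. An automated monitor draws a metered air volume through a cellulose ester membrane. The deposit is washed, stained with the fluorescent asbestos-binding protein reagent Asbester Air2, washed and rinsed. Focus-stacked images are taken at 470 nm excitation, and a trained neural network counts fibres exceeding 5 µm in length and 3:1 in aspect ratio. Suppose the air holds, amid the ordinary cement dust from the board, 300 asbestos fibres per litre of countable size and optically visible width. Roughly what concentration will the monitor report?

Since about 90% of the board is not asbestos, the main question is whether its other dust gets counted. Some particles may autofluoresce or take up probe, and filter blanks would not reveal this. A false count, however, requires an object that is bright, longer than 5 µm, elongated beyond 3:1 and accepted by the network. Crushed cement consists mostly of blocky grains, the probe binds asbestos preferentially, and washing removes loosely held stain. Inflating the result by even a third would take 100 convincing false fibres per litre, which is unlikely from ordinary cement dust.

The opposite risk is that dust hides fibres or that washing dislodges them. Heavy loading could cause substantial masking, but at a normal loading the deposit is sparse. Liquid drawn through the membrane tends to hold fibres against it, and focus stacking recovers those lying at different heights. Losses should therefore be modest. Fibres too thin to see are already excluded from the stated concentration.

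The monitor should report roughly 300 fibres per litre, with deviations of perhaps a few tens of percent as a rough estimate. The cement dust should not materially inflate the reading.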